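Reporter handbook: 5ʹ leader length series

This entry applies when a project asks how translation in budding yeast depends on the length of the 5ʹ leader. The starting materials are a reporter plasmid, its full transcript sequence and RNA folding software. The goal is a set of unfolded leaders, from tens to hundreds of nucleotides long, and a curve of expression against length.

The usual practice is to minimize folding in one long leader and truncate it, but this can enrich repressive cytosine-rich motifs that multiply with length and exaggerate its cost. The first two steps matter most.

1. Ban known repressive motifs and upstream start codons everywhere, including junctions, so that extra length brings no extra inhibitors. Lacking a list, ban adjacent cytosines, although this shortcut is untested.
2. Keep the first 45 nucleotides and the start context identical, because changing either can alter initiation.
3. Optimize for low pairing and diverse subsequences. Check every version within the whole mRNA, since leaders can pair downstream.
4. Count motifs at each length, including adenine-rich tracts, which can hide a cost.
5. Design one length again independently to expose sequence quirks.
6. Include a cap-distal hairpin control, which should sharply reduce scanning-dependent output.
7. Confirm transcript starts and divide protein by mRNA to isolate translation.

Expect to lose roughly half between 50 and 500 nucleotides, though this benchmark has narrow support. If the curve is much steeper, plateaus or rebounds, redesign suspect segments without changing their length.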